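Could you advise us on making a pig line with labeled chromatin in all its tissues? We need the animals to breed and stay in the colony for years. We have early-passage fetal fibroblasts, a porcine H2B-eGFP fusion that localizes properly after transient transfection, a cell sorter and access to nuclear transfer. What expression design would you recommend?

Most people would reach for CAG and keep the brightest colony. That can produce apparently normal piglets that develop severe neurological disease when three to five months old, plausibly from surplus H2B-eGFP, although the mechanism remains uncertain.

Let the actin gene set the dose instead. Use Cas9 to insert promoterless IRES-H2B-eGFP into ACTB's 3′ untranslated region, leaving the coding sequence and polyadenylation signal intact. Clone from verified heterozygous colonies. Their signal will be roughly halved but entirely adequate, and such pigs can mature and breed in good health. Track gait in founders and progeny long after month five.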